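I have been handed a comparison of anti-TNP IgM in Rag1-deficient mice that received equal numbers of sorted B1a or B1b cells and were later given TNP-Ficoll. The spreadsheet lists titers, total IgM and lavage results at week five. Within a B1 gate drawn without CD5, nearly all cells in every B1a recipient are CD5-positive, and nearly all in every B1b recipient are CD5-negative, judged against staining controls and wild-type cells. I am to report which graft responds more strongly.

My first question is whether the group labels still describe the mice. They can stop doing so during weeks in an empty host, when B1a cells lose CD5 or a few contaminating B1b cells outgrow them. Antibody from CD5-negative cells then gets credited to the B1a group, and titers have to be related to each subset's recovered number. That concern rests on little evidence, and laboratories report different outcomes, so it needs checking in each experiment.

Here the endpoint staining answers it. Every recipient kept its sorted phenotype, and the parent gate would have captured CD5-negative B1 cells had they accumulated. I can use the ordinary group comparison.

1. I will match serum and lavage records by animal and treat each mouse as one observation, averaging its replicate wells.
2. I will check the ELISA blanks and reference serum, and confirm that titers were read the same way across plates.
3. I will review total IgM and B1 recovery for failed reconstitution, applying the same criteria to both groups and reporting any exclusions.
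4. I will plot individual log titers by transfer group.
5. If those values are reasonably well behaved, I will use Welch's t test and report the ratio of geometric means with its confidence interval. If many fall below detection, I will report that and use a rank-based comparison.
6. I will show recovered B1 numbers alongside the titers, so readers can see whether a stronger response accompanies better engraftment.

A regression on both subset counts would add little, because each mouse contains essentially one subset. My report will state that phenotypes were retained and give the group result directly, limiting the conclusion to this antigen and these transfer conditions.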